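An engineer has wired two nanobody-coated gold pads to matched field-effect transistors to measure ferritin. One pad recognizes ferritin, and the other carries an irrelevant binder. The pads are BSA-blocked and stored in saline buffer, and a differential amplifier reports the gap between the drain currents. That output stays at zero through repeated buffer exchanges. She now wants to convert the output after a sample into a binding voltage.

For small changes, each current follows its pad through the transconductance g. Hence

output/g = binding voltage + (sensing pad's nonspecific shift − reference pad's nonspecific shift).

Dividing by g gives the desired voltage only when the bracket vanishes. Matching the transistors cannot ensure that, since different nanobody coatings can move in opposite directions on meeting protein. Such movement can survive BSA blocking and outlast the protein's removal. Buffer exchanges never provoke it, so their zero output leaves the bracket untested.

The correction therefore belongs on the pads. Hold both overnight in 10 nM lysozyme, made in 1× PBS, at 4 °C. Follow with a 1× PBS rinse and 15 minutes in blank sample buffer at room temperature. Rinse and zero in 0.001× PBS, expose to sample for 15 minutes at physiological ionic strength, then rinse and read as before.

Why this quiets the reference is unknown, and it may not transfer to every coating. Log the currents separately. The reference should ignore ferritin, both pads should ignore unrelated proteins, and the sensing pad should still register ferritin.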